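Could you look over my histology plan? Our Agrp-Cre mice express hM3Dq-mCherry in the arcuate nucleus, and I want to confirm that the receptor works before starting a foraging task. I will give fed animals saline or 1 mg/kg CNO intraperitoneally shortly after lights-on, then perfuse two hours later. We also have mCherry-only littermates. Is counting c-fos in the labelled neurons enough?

Counting c-fos is the standard check, but it can miss a working Gs-DREADD, which in AgRP neurons can phosphorylate CREB without detectably inducing c-fos. Your receptor, hM3Dq, couples to Gq and induces c-fos strongly in these cells, so go ahead as planned.

Count blind to treatment, and calculate each animal's percentage of mCherry cells with c-fos-positive nuclei. Compare receptor-expressing mice given CNO with those given saline and with mCherry-only littermates given CNO, treating each mouse as one observation. A clear increase over both controls confirms activation.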